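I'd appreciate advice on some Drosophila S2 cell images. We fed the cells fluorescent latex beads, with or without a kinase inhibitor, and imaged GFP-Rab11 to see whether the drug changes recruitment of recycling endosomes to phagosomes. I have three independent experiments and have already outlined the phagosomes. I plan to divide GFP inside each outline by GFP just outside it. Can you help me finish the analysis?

That ratio could report stronger recruitment as a loss. Endosomes stopping beside a phagosome brighten your reference zone while adding little inside, so plain overlap would miss them too.

First, plot intensity across phagosomes in both treatments. If GFP peaks within your outlines, measuring inside them is adequate. If it peaks outside, measure distances from GFP spots to the nearest phagosome boundary in both groups. Subtract the mean distance for spots shuffled within the same cytoplasmic region, then compare experiment averages. More negative values indicate stronger gathering nearby, without proving fusion.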